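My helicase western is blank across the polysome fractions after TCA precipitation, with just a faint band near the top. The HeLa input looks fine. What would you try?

My best bet is that the helicase falls off during the spin, as many do, though the faintness suggests precipitation losses too. First reprobe for RPS6 and RPL7.

1. If those are strong, crosslink the cells with 0.1% formaldehyde for ten minutes on ice and quench with glycine before lysis. Pool neighbouring fractions to improve detection. Some labile complexes need more, so if that fails, titrate towards 2% at room temperature, sonicating to lyse and checking that a free protein stays on top.
2. If they are weak, fix the recovery. Dilute fractions threefold, add 0.02% deoxycholate, then 10% TCA. Wash twice with cold acetone, dry only briefly and dissolve in sample buffer, adding Tris if it turns yellow.

Precipitate some input in sucrose alongside to measure losses. If recovery is good but polysomes stay blank, blot a whole ribosome pellet from a sucrose cushion, since the helicase may be mostly free.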